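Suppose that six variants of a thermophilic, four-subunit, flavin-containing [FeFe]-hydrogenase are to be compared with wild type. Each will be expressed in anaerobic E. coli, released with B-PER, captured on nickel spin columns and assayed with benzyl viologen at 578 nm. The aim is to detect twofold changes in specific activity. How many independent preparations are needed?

Every sample passes through the same extraction before its function is measured. Replication averages out random variation, but damage from a shared step recurs each time, even when protein recovery looks satisfactory.

Here, B-PER lysis can leave purified enzyme with only a few percent of its attainable activity. Rates could sink towards the blank, making different variants seem alike. The effect is known from one complex, and its cause is undetermined.

The preparation must therefore be settled first. Sonicate wild-type cells in buffer containing 1 mM DTT and 2 mM FMN, at about 20% amplitude and below 10 °C. A glovebox is not essential if buffers are saturated with nitrogen and samples flushed with argon. Compare buffers with and without fresh dithionite, provided that the resin tolerates it. Then make three independent preparations by the chosen procedure, and use their scatter to calculate the replication needed.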